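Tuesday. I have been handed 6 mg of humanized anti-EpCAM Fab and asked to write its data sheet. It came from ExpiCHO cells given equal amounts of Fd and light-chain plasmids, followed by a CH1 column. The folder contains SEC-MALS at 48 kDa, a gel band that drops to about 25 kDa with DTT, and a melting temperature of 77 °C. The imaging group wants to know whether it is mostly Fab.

Ordinarily I would sign off because everything agrees, but a disulfide-linked Fd homodimer would pass every one of these checks. Some humanized heavy chains slip past BiP retention by self-pairing, even with light chain around. I need non-reduced intact LC-MS, compared against calculated Fd–light, Fd–Fd and light–light masses, allowing for modifications and 2 Da lost per disulfide. If only the first two appear, I will measure the calibrated molar Fd:light ratio, R, and take (R−1)/(R+1) as the dimer fraction. For now, I am writing "consistent with Fab, Fd homodimer or a mixture."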